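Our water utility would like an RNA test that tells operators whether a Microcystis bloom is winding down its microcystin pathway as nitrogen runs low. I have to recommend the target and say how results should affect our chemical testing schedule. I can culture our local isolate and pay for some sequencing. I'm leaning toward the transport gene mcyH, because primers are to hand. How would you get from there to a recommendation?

Everything depends on whether your target follows the rest of the cluster and the product, so establish that before writing any operating rule. In one cultured strain, nitrogen starvation lowers microcystin per cell while several tailoring and transport genes rise in RNA-seq. Some synthesis genes fall, and others show no detectable movement. Operators could hear "increasing", "decreasing" or "steady" about the same cells, depending on the gene you chose.

Here is what I would do, accepting that no comparison yet tells us whether a smaller effort would suffice.

1. Set up three cultures of your isolate without nitrogen and three with it.

2. Choose one time of day. At that time, every day, take RNA, count cells, measure microcystin chemically and record a stress indicator such as bleaching.

3. Restore nitrogen and carry on through recovery. The rises can fade in about two days, and some genes stay low after the product is back. A test built on one of those low genes could reassure operators at the wrong moment.

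4. Request strand-specific RNA-seq, so that RNA from the opposite strand isn't scored as mRNA.

5. Calculate each cluster gene's change against that day's controls, with confidence intervals, and chart it with microcystin per cell. If mcyH is flat, conclude only that you detected no change in mcyH.

6. Decide beforehand how large a mismatch would alter an operator's decision. Accept a candidate only if it follows the other genes and the product within that margin during both starvation and recovery. Add cultures if the intervals are too broad to judge.

If a gene passes, recommend it for that isolate and those conditions, and check it against the full cluster and the chemistry in reservoir samples before operators use it. If none passes, recommend reporting all the genes with the product. In either case, keep your present chemical testing schedule and base water safety decisions on measured microcystin.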